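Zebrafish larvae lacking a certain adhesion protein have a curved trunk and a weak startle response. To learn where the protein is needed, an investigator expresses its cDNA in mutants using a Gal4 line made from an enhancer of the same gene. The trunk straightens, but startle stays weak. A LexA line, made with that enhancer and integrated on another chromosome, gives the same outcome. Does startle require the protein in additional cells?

That conclusion is premature. An enhancer fragment can itself disturb one phenotype, concealing its rescue while another recovers completely. Both lines carry the fragment, so their agreement cannot exclude this.

First measure startle in nonmutant larvae carrying each driver without an effector, at the rescue copy number, against driverless siblings. If carriers respond poorly, repeat the rescue without the fragment, using an unrelated enhancer verified to cover the candidate cells and to be harmless alone. If carriers respond normally, missing cells become more plausible. The evidence for such interference comes from one fly enhancer, so its frequency in fish is unknown.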